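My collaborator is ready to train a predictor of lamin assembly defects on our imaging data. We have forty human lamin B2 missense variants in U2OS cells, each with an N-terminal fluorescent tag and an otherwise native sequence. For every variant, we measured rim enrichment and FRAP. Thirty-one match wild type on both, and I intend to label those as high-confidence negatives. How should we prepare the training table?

Your constructs all retain the native C terminus, which means they are farnesylated. That membrane attachment can sustain rim enrichment and suppress recovery in a lamin that assembles badly. Some of your double negatives could therefore be false, and the predictor would learn those errors.

Settle the labels first. Reclone wild type and all forty variants with serine at the CaaX cysteine, and measure both series in U2OS cells over the same expression range. Collect localization at 24 and 48 hours, plus FRAP for each compartment. Express every result relative to its own series' wild type, because removing the lipid lowers rim enrichment by itself.

Then use three labels: defect visible with the anchor, defect visible only without it, and no defect detected in either. Treat apparent negatives tested only with the anchor as unknown, and exclude them from training.

Before calling a hit an assembly defect, check purified protein, since faulty import also raises cytoplasmic signal. Endogenous lamins may still hide some defects. Support for masking comes only from flies, so count your second category to see whether it matters here.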